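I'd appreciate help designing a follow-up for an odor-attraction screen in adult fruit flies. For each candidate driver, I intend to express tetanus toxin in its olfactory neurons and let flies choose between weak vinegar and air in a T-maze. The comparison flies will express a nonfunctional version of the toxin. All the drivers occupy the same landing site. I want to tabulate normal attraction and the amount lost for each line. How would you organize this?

Each maze score reflects the fly's underlying attraction, any effect of the transgenes and background it carries, and any loss from blocked synapses. Inactive-toxin flies lack the block but keep the other influences. In larvae, this matters: animals expressing inactive toxin in one sensory pair approach dilute synthetic pheromones less than non-expressing animals do, though more than silenced ones. Your adults could show a similar dip, which would shrink both columns of your table.

First, and most importantly, cross the active toxin line to a stock with your drivers' empty landing site. These offspring express neither toxin. As your drivers share a site, one such genotype can serve them all if backgrounds are matched.

Second, run it in every session beside each driver's inactive and active groups, at the same age and vinegar dilution.

Third, call the non-expressing mean B, the inactive mean I and the active mean T. Enter B as normal attraction and B − T as the total loss. Calculate B − I for the loss without cleavage, and I − T for the added loss from synaptic block, which assumes comparable backgrounds and expression. Give every difference a confidence interval.

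Fourth, let B − I decide what happens next for each driver. If its interval is narrow and close to zero, the inactive group can represent normal attraction under those conditions. If the interval is wide, retain B and add replicates. If there is a clear shortfall, test the driver alone and the inactive transgene alone beside the other groups. When either is low by itself, backcrossing or replacing that line is worth an attempt, followed by a retest. When only flies carrying both are low, the evidence points toward expression of the inactive protein.

Build the table on B, and choose drivers for further work by their I − T values, the conservative measure of silencing.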